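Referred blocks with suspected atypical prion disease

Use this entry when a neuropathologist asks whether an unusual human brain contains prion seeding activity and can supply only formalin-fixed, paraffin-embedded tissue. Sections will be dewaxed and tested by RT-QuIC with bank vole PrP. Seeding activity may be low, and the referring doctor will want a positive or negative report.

Loading heavily and believing every curve could misdiagnose a prion-free brain. Some fixed-brain negatives react at 10⁻² to 10⁻³ in at least one truncated hamster PrP assay. Bank vole substrate needs its own check.

1. Deface each block with a new blade, then sample with another. Excluding carry-over first avoids diluting unnecessarily and losing weak cases.

2. Recut suspect samples with two more new blades, because contaminated homogenate can keep reacting.

3. Run several cleanly cut negatives in quadruplicate at 10⁻², 10⁻³ and 10⁻⁴, with a weak positive and unseeded wells. Heavier loading is worth considering if only the positive amplifies.

4. Titrate positives and dozens of negatives, matched for formic acid treatment, from 10⁻² to 10⁻⁸. Pick the dilution that separates them best, since the hamster assay's 10⁻⁴ may not suit this substrate.

5. Confirm that dilution and its threshold on independent controls, because settings tend to look best on the samples used to choose them.

6. Issue the report at the confirmed dilution. Send anything reactive only at a stronger, unvalidated loading for another test.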